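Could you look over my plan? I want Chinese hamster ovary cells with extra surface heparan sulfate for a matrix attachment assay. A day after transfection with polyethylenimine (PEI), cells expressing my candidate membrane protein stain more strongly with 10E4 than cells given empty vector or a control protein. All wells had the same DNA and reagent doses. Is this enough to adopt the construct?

First repeat all three plasmids with Lipofectamine beside PEI, adding untreated cells and harvesting without trypsin. PEI drives heparan sulfate proteoglycans inside, so even at equal doses, a protein that slows the loss can beat both controls without raising resting levels. Verify that Lipofectamine with empty vector leaves staining unchanged and that your protein's surface expression is similar with both reagents. Adopt the construct if it exceeds the controls and untreated cells with both. Recovery toward untreated levels only with PEI suggests protection. Evidence for that comes from one human line, so your hamster cells need this test.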